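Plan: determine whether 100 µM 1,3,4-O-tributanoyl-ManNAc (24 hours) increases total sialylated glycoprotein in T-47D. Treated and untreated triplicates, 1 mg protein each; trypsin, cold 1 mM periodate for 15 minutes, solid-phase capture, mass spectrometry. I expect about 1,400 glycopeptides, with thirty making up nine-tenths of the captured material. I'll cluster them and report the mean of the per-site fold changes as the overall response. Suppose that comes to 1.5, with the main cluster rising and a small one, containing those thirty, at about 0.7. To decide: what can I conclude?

The mean of the per-site fold changes gives every glycopeptide one vote, whereas the total depends on how much of each is present. Here, about 2% of the glycopeptides account for 90% of the material, and they are falling.

Taking those shares as the untreated baseline, the thirty contribute 0.9 × 0.7 = 0.63 after treatment. The remainder contribute roughly 0.1 × 1.5 = 0.15. The total is therefore about 0.78 of control. The minor sites would need to rise about 3.7-fold, weighted by abundance, just to break even. Clustering shows the two patterns, but the number of sites in a cluster says nothing about its share of the material.

For the overall response, I should sum glycopeptide abundances within each replicate and compare the treated and untreated totals. These must stay scaled to the equal protein input, because normalising to total captured signal would erase the difference. Peptides ionise with different efficiencies, so the summed signal is an approximate measure of amount. It also reflects capturable sialylated glycopeptide, which is different from the number of sialic acid residues.

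The 1.5 can be reported as the mean site response, with the two clusters shown separately. If the triplicates agree, the conclusion is that most sites rise, but total captured sialylated material per milligram of protein falls by roughly a fifth. The result would not support an overall increase.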